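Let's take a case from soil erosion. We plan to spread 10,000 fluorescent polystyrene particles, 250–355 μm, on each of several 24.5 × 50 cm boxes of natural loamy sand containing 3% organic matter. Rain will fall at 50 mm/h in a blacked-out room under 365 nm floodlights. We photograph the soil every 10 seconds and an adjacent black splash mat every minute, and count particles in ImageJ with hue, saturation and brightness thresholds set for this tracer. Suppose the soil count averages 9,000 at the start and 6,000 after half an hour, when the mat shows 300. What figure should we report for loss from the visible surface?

Your count depends on what the lamps and water do besides revealing and moving the tracer. Ultraviolet light also excites organic matter and glints off wet grains. However, soil fluorescence is generally weak and diffuse beside a dyed particle this large, and glints should mostly fail your hue and saturation thresholds. A constant 500 false counts would only move the loss from 33% to 35%, while 500 appearing only after wetting would move it to 39%. I would expect far fewer, and a rained-on box without tracer would confirm that.

The lamps could also bleach the dye, but it is embedded in particles about 0.3 mm across, and half an hour of floodlighting is unlikely to push many below threshold.

The rain, 25 mm in total, will wash particles away, work them into the soil and cover them with sediment. Those are all real losses from the visible surface. Water could also gather particles into clumps counted as one, but they initially cover only about 0.6% of the area, so substantial merging would need strong local concentration and would be obvious in the photographs.

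I would report a net loss of about 33% from the visible surface in 30 minutes, or 3,000 of the 9,000 initially detected. Use 9,000 as the baseline, since the other 1,000 were never counted. The 300 on the mat represent about 3% of that baseline and are part of the loss. The remaining 2,700 or so cannot be divided among burial, runoff and uncaptured splash from these counts.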